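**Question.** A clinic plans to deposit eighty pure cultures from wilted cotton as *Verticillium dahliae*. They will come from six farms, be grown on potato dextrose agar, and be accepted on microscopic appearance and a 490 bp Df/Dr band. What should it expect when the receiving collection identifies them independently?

**Model answer.** Acceptance depends on one marker applied to a varied natural population. Types overlooked when a marker was validated may share it and pass unnoticed, much as pancreatic surface cells pass the customary checks for mouse stellate cells. Here the overlooked types would be other cotton fungi, so some deposits may be renamed. The evidence is too thin to predict how many.

The chief candidate is *Gibellulopsis nigrescens*, which shares the host and appearance and can give an identical band. *V. isaacii* and *V. longisporum* A1/D1 can also amplify. Before depositing, the clinic should sequence every presumptive positive with ITS1/ITS4, build a bootstrapped tree with trusted references, and retain the name only for A1f/A1r-negative isolates that group with *V. dahliae*.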